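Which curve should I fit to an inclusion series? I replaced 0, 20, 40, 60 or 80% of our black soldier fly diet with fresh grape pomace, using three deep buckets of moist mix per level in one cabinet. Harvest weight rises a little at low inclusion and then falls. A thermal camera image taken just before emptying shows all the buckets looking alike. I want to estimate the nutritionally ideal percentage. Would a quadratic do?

A quadratic fitted now could pass off a temperature optimum as a nutritional one. Changing the mix can change how it self-heats, with gentle warming helping growth and stronger heating hindering it. Your camera saw only surfaces on the last day. Cores can differ by upwards of 20 °C earlier and still end up alike, so both explanations remain open.

Rerun the series with a logger buried centrally in every bucket from mixing onwards. Each day, weigh some larvae, measure pH and edge temperature, and note where they cluster. Overlay the traces, compare when, how high and how long they peak, and test inclusion level by time with bucket as the repeated unit. Check for stalled growth after heating, and count survivors.

If the traces stay together, fit your curve. If heating tracks inclusion, a covariate will not reliably rescue it. Run each level cooled and uncooled at identical ration, moisture and density, confirm that the cooled traces match, and see whether the decline eases.

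If you only want the best yield from these particular buckets, the heating counts as part of the answer.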